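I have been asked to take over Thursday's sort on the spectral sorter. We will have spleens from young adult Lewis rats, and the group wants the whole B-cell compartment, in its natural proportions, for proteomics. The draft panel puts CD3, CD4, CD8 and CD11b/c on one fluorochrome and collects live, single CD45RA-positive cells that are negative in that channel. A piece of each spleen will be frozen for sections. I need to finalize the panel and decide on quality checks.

Anything stained in that dump channel goes to waste, so I should first ask whether any of those antibodies binds a B cell. Anti-CD4 does. In rats, unlike mice, most marginal zone (MZ) B cells carry CD4, and nearly half are about as bright as CD4 T cells. I could discard half or more of them, keep mainly the CD4-low ones, and spare the follicular cells. The tube would still look beautifully pure.

Here is what I will do.

1. I will take CD4 out of the dump. CD3 already covers T cells, CD11b/c covers myeloid cells, and the positive CD45RA gate will exclude leftovers.
2. I will define MZ cells as CD45RA-positive and HIS57-bright, with IgM-high, IgD-low as a second definition. High CD1d will not do, since macrophages and dendritic cells are equally bright.
3. Before Thursday, I will test each remaining dump antibody on unseparated splenocytes, gating MZ and follicular cells separately, and drop any that stains either subset.
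4. I will count each subset before and after sorting and calculate recovery as absolute output divided by absolute input. MZ recovery well below follicular recovery will mean selective loss.
5. If CD4 on B cells looks like an artifact in a side tube, I will compare OX-35 with OX-38 under both MZ definitions, excluding CD11b/c-positive and OX-62-positive cells. Anything I report as a CD4 T cell must also stain for CD3 or TCR.
6. In sections, I will pair CD4 with IgM or HIS57. I expect the CD4 signal to come mainly from T cells in the periarteriolar sheath, B cells in the marginal zone, and macrophages and monocytes in the red pulp, with follicles largely blank.

The size of the loss is predicted from staining and has not been measured. My side tube will show how many of our own MZ cells a CD4 gate would have rejected.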